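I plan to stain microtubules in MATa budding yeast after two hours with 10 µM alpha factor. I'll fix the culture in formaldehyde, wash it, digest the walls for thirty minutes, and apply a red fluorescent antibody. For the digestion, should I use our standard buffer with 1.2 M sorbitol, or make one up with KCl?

Your cells meet two potent treatments in one protocol, and such pairings can cause injury that later passes for a specific signal. Living yeast given that pheromone dose with 1 M sorbitol lose about a third of their number in two hours, and the dead can fluoresce red. For those experiments, KCl is preferable.

But this artefact needs cells that are alive when the sorbitol arrives, so that some die and others carry on responding. Yours have already been fixed, with their pheromone response preserved. The sorbitol only supports them while their walls come off.

Use the standard 1.2 M sorbitol buffer, digest for your thirty minutes, and stain as usual.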